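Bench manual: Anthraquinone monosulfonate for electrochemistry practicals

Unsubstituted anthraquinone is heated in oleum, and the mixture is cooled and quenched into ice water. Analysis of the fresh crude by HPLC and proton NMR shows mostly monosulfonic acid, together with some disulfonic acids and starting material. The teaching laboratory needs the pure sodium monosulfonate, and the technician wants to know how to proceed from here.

An early analysis can mislead when the ring is rich in hydroxyl groups. Emodin, for example, loses its extra sulfonic acid groups within hours when its crude is stirred in acetonitrile/hexane at room temperature. This substrate has no hydroxyl groups, and its carbonyls deactivate the rings. Such sulfonic acids generally need hot aqueous acid or harsher conditions to desulfonate, so separate the mixture as usual.

1. Accept the measured composition as the reaction's outcome, because standing at room temperature will not remove the disulfonic acids.
2. Filter the diluted mixture, since unreacted anthraquinone is practically insoluble in water.
3. Add sodium chloride to the filtrate and cool it. The less soluble sodium monosulfonate precipitates, while the disulfonates largely stay dissolved.
4. Collect the solid, wash it with brine and recrystallize it from water to remove residual acid and salts.
5. Check purity by HPLC and NMR, because some disulfonate may be carried down.
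6. If disulfonation costs too much material, shorten the next run or use less sulfur trioxide. Selectivity here is set during the reaction.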